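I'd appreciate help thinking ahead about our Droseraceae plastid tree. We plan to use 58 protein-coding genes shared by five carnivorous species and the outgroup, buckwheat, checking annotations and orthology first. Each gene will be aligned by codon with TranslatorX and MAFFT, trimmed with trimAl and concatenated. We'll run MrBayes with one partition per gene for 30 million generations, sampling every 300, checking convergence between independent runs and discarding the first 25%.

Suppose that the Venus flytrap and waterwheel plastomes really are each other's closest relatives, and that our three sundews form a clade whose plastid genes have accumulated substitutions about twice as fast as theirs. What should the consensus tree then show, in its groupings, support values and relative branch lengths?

With 58 genes, you should have tens of thousands of aligned sites to resolve just three internal branches. Could the program or substitution model determine the result? That matters mainly when internal branches are very short or sites are saturated. Plastid coding genes at this depth should be well short of general saturation, so reasonable models may shift branch lengths modestly but are unlikely to change the groups or erase a twofold rate difference.

The faster sundews could also be attracted towards the long buckwheat branch. However, a twofold contrast is mild for model-based inference, and drawing the whole sundew clade towards buckwheat would leave the same unrooted tree. An error would require pulling the sundews apart, which is unlikely when they share the acceleration.

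Rooted on buckwheat, your consensus should show Venus flytrap and waterwheel as a pair, sister to a clade of the three sundews, with posterior probabilities at or near 1.0 for both groups. Paths from the family's common ancestor to the sundew tips should be roughly twice as long as those to the other two. That excess includes the sundew stem, so individual terminal branches needn't be doubled. Relationships among the sundews will probably resolve too, although your assumptions don't specify which two will pair.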